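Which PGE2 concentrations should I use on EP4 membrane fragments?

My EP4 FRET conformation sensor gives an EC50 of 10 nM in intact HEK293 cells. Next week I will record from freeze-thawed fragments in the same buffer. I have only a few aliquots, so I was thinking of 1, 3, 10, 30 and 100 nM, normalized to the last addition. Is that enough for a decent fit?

Go a hundred times higher at the top. Prostanoid receptors often bind more weakly after cell disruption, so budget for an EC50 of 100–300 nM. An unamplified sensor and identical buffer won't protect you, because affinity itself changes. Your 100 nM dose might give only a quarter to half of the maximum, and calling that 100% would hide much of the shift.

Use 3, 10, 30, 100 and 300 nM, then 1, 3 and 10 µM. That covers a 30-fold loss and still works if nothing moves.

If you can spare an aliquot, first give it 100 nM followed by a saturating dose. Divide the first response by the second, both measured from baseline, to get f. Assuming a Hill slope of one, EC50 = 100 nM × (1 − f)/f. Recentre your series there.

These factors come from one lab, and experience elsewhere is mixed. Check yours by recording intact cells the same day, and make sure each curve flattens before you normalize it.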